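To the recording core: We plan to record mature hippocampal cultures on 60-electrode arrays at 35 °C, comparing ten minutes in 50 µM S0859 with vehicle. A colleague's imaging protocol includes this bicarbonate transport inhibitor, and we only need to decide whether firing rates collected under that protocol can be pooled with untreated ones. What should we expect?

A comparison with and without one inhibitor can mislead when the compound reaches a second process and the whole change is credited to the first. Bafilomycin, used to stop digestion in lysosomes, can leave a protein stranded in the Golgi, probably by stalling its exit, and so disguise its normal destination.

That error requires a claim about mechanism, however, and you are making none. Whatever changes firing counts equally against pooling.

Expect more firing or stronger bursts. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while leaving glutamatergic currents working, which should disinhibit mature cultures. That would spoil a claim about transporters, but for you it is simply part of the treatment's effect. Run drug against vehicle as planned, and keep the datasets separate if the rates differ.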